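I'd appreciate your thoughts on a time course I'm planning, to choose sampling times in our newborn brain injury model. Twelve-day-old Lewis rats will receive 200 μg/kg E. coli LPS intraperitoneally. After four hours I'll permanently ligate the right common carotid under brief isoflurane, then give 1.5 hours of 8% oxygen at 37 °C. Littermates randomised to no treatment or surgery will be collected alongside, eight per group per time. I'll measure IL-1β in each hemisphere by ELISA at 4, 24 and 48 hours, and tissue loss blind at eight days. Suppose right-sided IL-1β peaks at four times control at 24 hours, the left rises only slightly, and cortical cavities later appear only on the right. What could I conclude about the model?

I find it easiest to follow one pup through the day. It receives LPS and spends four hours developing a systemic inflammatory response that reaches both hemispheres. It then has a few minutes of isoflurane and a neck incision, and loses its right carotid supply, which collateral flow largely covers. Only in 8% oxygen does that reserve fail, leaving the right hemisphere short of energy for much of 90 minutes while the warmth prevents protective cooling. Back with the dam, it reperfuses through collaterals, and inflammation and cell death develop over hours to days. My samples fall within that response, and eight days allows dead tissue to clear into cavities.

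Because the controls have no operation, I ask whether the surgery itself could be responsible. The pup certainly experiences wound inflammation, anaesthesia and separation from its mother. But those would have to produce a fourfold, one-sided cytokine rise and cavitate the cortex. Their effects on the brain should be small and largely bilateral, and the left hemisphere, which shares them all, barely responds. Surgery might contribute to that slight left-sided rise, but it cannot plausibly explain the right-sided lesion.

I also wonder whether the pup passes through its true peak between collections. It could, since the gaps are wide, so 24 hours is only the highest of the three times sampled. That limits the precision without undermining the pattern.

I would conclude that the combined procedure produces a predominantly right-sided IL-1β response followed by right-sided cortical tissue loss, as intended. I would use 24 hours as the main cytokine sampling time and eight days for damage, adding about 12 hours if the peak's timing matters. Showing that IL-1β causes the damage, or how much LPS contributes, would take further groups.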